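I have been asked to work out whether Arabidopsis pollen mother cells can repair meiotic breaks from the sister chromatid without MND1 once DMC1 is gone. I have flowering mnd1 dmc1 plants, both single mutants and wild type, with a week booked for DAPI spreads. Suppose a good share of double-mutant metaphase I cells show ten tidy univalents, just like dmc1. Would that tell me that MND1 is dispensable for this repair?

It wouldn't. In this genotype, a large minority of male meiocytes look whole in meiosis I, yet almost all are fragmented once sisters separate. Counting extra metaphase I cells won't fix that. I need anaphase II spreads from all four genotypes, since sisters are still attached at metaphase II. I'll score fragments and chromatid links, without treating uneven sets of whole chromosomes as broken. If dmc1 is clean there and the double is nearly always fragmented, I'll write that meiosis I is milder but repair remains defective without MND1.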